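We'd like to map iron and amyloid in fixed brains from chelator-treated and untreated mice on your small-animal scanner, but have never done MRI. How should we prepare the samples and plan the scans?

Start with a pilot of two brains per group plus a wild-type. Perfuse thoroughly with heparinised PBS, since leftover blood mimics tissue iron, then with 4% paraformaldehyde. Postfix in the skull for 24 hours and wash in refrigerated PBS for a week. Keep timings identical, and avoid EDTA, gadolinium and freezing.

Mount them without bubbles in Fomblin and scan at room temperature, alternating groups. Use a 3D multi-echo gradient echo, saving magnitude, phase and raw data. Allow a night per brain at about 30 µm, keeping voxel size identical throughout.

Susceptibility source separation then estimates paramagnetic (mostly iron) and diamagnetic (amyloid, but also myelin) contributions. Scans at 100 µm take only an hour or two, but blur plaques and can suggest more cortical iron and less amyloid, even in regional averages. Before using them, check your pipeline's bias by reprocessing the raw pilot data at that resolution. Confirm both contributions with histology afterwards, because removing iron can change plaque visibility without changing amyloid load.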